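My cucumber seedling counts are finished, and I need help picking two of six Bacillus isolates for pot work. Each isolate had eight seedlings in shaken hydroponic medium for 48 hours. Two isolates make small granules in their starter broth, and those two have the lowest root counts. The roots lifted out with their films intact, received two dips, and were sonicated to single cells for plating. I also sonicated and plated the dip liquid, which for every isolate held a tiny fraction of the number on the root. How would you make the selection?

A rushed verdict would excuse the two granular isolates on the grounds that their biofilm must have washed off, and would promote them without evidence. That excuse is valid when an aggregating strain builds a thick, fragile layer that is lost before plating. One then needs images from either side of the rinse and an assay of movement onto a sterile neighbor.

Your dip liquid rules this out. The films left the wells intact, so sheared cells would have ended up in the dips, and you found very few there. The low root counts can be taken at face value.

Convert each count to colony-forming units per millimeter by multiplying colonies by dilution factor and suspension volume, then dividing by the product of plated volume and root length. Take logs and calculate each isolate's mean and confidence interval across its eight seedlings. Send the top two forward, treating a near tie for second as a tie. The pots will tell you whether they persist in soil or help the plants.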